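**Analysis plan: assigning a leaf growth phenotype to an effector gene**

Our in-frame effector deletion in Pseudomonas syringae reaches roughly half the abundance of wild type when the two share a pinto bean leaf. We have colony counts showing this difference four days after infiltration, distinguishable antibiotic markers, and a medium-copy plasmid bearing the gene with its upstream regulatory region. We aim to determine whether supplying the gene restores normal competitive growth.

**Primary endpoint.** We will judge complementation in the late, symptomatic plateau, provisionally on day 14. Even native-promoter plasmids can restore competitiveness long after a defect becomes measurable, so stopping on day 4 or 7 could wrongly reject the construct. Support for this timing is limited, and we will establish our own time course.

**Schedule.** A wild-type growth curve at 5 × 10⁴ CFU/ml will locate rapid growth, plateau entry and late plateau, expected on days 4, 7 and 14. Dates will be fixed before competitions begin, with enough plants inoculated for all three.

**Competitions.** The deletion, the complemented deletion and the deletion carrying empty vector will each be mixed 1:1 with wild type. Every mixture will be sampled at every harvest, with at least three replicates in each of three independent experiments. We will plate the inocula and score plasmid retention in recovered colonies.

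**Calculation.** The competitive index is CI = (test/wild type in leaf) ÷ (test/wild type in inoculum). We will analyze log CI with experiment as a block and report 95% confidence intervals.

**Interpretation.** For each day, we will first confirm that the deletion is attenuated. If its defect has vanished, that harvest cannot demonstrate rescue, which must then be tested while the defect persists. Otherwise, these rules apply:

- A complemented CI not significantly above the deletion's means no detectable rescue on that day.
- A CI above the deletion's but below 1 means partial rescue.
- A CI above the deletion's and indistinguishable from 1 is consistent with full rescue, although a wide interval leaves its extent uncertain.

**Follow-up.** If rescue remains absent at the final harvest, wild type carrying the construct will compete against plain wild type in leaves and rich medium. A cost confined to leaves will suggest an infection-specific effect, while a cost in medium will suggest general burden or toxicity. We will then examine independently constructed deletions and single-copy chromosomal complementation.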